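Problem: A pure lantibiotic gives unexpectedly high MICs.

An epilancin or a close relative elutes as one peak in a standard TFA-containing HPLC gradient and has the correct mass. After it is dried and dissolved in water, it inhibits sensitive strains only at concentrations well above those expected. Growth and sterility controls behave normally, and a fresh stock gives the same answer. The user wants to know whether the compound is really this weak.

Such readings can arise when drying removes free TFA but leaves trifluoroacetate paired with the peptide. Amounts too small to disturb bacteria can still lower apparent potency, and neither further drying from water nor a weight correction cures this.

Redissolve the solid in 2 mM HCl, freeze it, and lyophilize completely. After at least three such treatments, prepare a stock in water, remeasure its concentration, and repeat the assay. Evidence beyond epilancin 15X is thin, so confirm the diagnosis by comparing treated and untreated material in replicate on a molar basis.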